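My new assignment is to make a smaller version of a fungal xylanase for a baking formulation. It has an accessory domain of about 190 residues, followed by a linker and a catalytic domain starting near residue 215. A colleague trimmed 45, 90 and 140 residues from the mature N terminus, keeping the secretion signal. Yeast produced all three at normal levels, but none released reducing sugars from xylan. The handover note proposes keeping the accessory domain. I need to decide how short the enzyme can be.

Before accepting that proposal, I need to see the catalytic domain tested by itself. All three cuts land inside the accessory fold. The dangling portion could misfold or obstruct the enzyme without lowering its yield, so these constructs cannot tell me that a still shorter enzyme would be dead. Removing the rest of the damaged domain might restore catalysis.

I will check the structural model and start new constructs at about residues 192, 200 and 208, each behind the same secretion signal. The accessory domain alone will complete the set. I will compare equal amounts of protein, subtract an empty-vector blank and calculate activity as a percentage of the intact enzyme, incubating long enough to detect a weak signal. Any active construct gets repeated from separate transformants.

I cannot predict whether activity will return. If it does, I will record how much and test it in dough, since dispensability on purified xylan may not carry over. If all the clean deletions fail despite normal yield and evidence of folding, keeping the domain is justified.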